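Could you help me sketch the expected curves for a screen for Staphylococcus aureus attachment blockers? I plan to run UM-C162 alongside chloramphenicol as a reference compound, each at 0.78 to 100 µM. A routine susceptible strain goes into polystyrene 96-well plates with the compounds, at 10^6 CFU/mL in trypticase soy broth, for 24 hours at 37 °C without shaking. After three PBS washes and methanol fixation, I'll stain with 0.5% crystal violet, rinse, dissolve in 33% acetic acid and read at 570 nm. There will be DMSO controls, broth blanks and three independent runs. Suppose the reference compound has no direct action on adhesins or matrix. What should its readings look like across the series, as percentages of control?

Crystal violet reports the biomass left after 24 hours, which depends on both how many cells grew and how well they stuck. Dividing by the DMSO control isolates attachment only if both wells grew similarly. Your inoculum of 10^6 CFU/mL must expand roughly a thousandfold to match a mature control, and chloramphenicol is present throughout that expansion.

At 323 g/mol, your series spans about 0.25 to 32 µg/mL. Susceptible S. aureus typically has a chloramphenicol MIC of roughly 4 to 8 µg/mL, or 12 to 25 µM, so the upper wells will barely grow. Although the drug is bacteriostatic, the surviving inoculum is too small to retain much stain, even if it attaches perfectly. Neither broth blanks nor DMSO controls correct for this difference.

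Below the MIC, partial growth inhibition and stress responses can push biofilm in either direction. That could produce a shoulder or a modest bump above control, but it won't rescue the wells where growth is blocked.

I would therefore sketch a falling sigmoid, even with no direct action on adhesins or matrix. As rough, blank-subtracted estimates, expect 80 to 110% of control at 0.78 to 3.13 µM, 50 to 100% at 6.25 µM, 20 to 60% at 12.5 µM, under 20% at 25 µM, and 0 to 10% at 50 and 100 µM. The transition could shift by a dilution or two with your strain. Chloramphenicol will look like a strong attachment blocker, so treat it as your growth inhibition reference. Read OD600 before washing, ideally with growth curves or total viable counts in parallel wells, and credit UM-C162 with a specific antibiofilm effect only where staining falls while growth is preserved. To test attachment itself, add a one to two hour adhesion assay with matched cell numbers.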